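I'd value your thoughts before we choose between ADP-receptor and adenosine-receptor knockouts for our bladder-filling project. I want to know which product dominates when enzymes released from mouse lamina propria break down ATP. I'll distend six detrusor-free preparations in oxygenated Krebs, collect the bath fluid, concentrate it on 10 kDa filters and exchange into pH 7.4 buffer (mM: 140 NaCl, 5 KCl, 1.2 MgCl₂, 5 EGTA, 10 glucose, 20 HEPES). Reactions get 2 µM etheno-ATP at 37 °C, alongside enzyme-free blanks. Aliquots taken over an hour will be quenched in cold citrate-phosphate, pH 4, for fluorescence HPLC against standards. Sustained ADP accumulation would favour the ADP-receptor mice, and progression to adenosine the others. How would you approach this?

Each HPLC peak reflects the balance between formation and removal of that product in your reaction buffer. ADP could therefore persist because the tissue releases little enzyme to remove it, or because the buffer has disabled that enzyme.

That draws me to the 5 mM EGTA with no added calcium. EGTA binds magnesium weakly, so roughly 1 mM should remain free, and NTPDases that accept magnesium can still consume ATP. However, it binds zinc very tightly. CD73 and alkaline phosphatase, the main routes from AMP to adenosine, are zinc enzymes, as are the ENPPs that convert ATP directly to AMP. Exposure throughout buffer exchange and incubation could inactivate them, while removing calcium could also shift the NTPDases' relative handling of ATP and ADP.

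I might then see ATP disappearing convincingly, ADP and AMP building up, and little adenosine, even if adenosine dominates under physiological conditions. Enzyme-free blanks would look normal, so nothing would warn me against choosing the ADP-receptor mice.

Other concerns seem weaker. The etheno group may alter rates, but these enzymes generally accept it, and it keeps endogenous purines out of the fluorescence signal. Etheno-adenosine also resists deamination, so it should not vanish as inosine. The 10 kDa filters should retain the enzymes, and cold pH 4 quenching is mild enough to preserve the nucleotides, with the blanks revealing any chemical hydrolysis.

I'm fairly confident that this buffer risks biasing the decision against adenosine, though I can't say how completely the enzymes would lose their zinc. I would make two changes. First, I would exchange fresh concentrates into the same buffer without EGTA and with calcium matching your Krebs. Second, I would run a parallel reaction starting from etheno-AMP, to show directly whether the preparation can make adenosine. If ADP still persisted, I would favour the ADP-receptor knockouts.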